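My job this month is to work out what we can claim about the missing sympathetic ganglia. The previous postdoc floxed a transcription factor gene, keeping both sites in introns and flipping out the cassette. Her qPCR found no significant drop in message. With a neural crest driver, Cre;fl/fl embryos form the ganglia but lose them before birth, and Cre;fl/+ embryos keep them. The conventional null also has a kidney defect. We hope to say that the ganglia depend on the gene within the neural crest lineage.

I should examine protein and ganglia in Cre-negative homozygotes before claiming any site of action. The existing comparison controls for the driver, but only the mutants lack a wild-type copy throughout the body. If the insertions disturb regulation or RNA processing, that could explain the entire phenotype. Removing the cassette doesn't exclude this, and qPCR can detect message that never yields protein.

First, I'll intercross fl/+ mice without Cre and compare the number of homozygotes with a quarter of the total. If they are scarce at weaning, I'll genotype embryos to see when they disappear.

Second comes the comparison that matters most. I'll score ganglia at matched stages in wild-type, Cre;fl/+, Cre-negative fl/fl and Cre;fl/fl embryos.

Third, I'll collect the same genotypes while the ganglia are still present, and run in situ hybridization and immunostaining on neighboring sections. Later staining would be blank simply because the cells are gone. Message without protein in Cre-negative homozygotes would point to a faulty allele. Loss of the floxed exon's signal with Cre would confirm recombination, but wouldn't show that it killed the cells. I must also check whether our antibody sees paralogs.

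Fourth, I'll look at the Cre-negative kidneys. Finding the null's defect there would support widespread loss of function.

If the Cre-negative embryos have normal protein and ganglia, I'll map recombination with a reporter and claim a requirement in that lineage. If their ganglia are reduced, I'll disclose the hypomorphic background and attribute only the further loss to deletion. If they lose the ganglia just as the mutants do, we have a constitutive hypomorph. It would still show that the ganglia need the gene, but locating that need would take a better allele or tissue-specific rescue.

I don't know how often alleles fail this badly, and these crosses will tell me whether ours does.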